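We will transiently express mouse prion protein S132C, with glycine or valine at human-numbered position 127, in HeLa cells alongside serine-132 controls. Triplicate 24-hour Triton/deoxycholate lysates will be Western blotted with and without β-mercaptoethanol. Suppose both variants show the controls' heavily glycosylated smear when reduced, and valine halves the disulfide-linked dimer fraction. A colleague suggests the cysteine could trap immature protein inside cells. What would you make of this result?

The obvious reading is that valine 127 makes prion protein less likely to pair in a way that brings the two residue-132 cysteines together. Dimer that disappears with β-mercaptoethanol and is absent from the serine controls reports that contact.

Your colleague's suggestion would undo this if the dimers were mainly misfolded protein held in the endoplasmic reticulum, since valine might then simply reduce retention. But such protein carries high-mannose glycans and runs as relatively sharp, faster bands. The broad, heavily glycosylated smear arises from processing in the Golgi. Reduction releases the dimerized molecules into the monomer region, so a substantial immature population would show up there as a pattern different from the controls. Both variants instead match the controls. The smear does not establish surface location, but it is good evidence that the bulk of the protein matures normally.

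Retention is therefore an unlikely explanation, and the original reading holds. Valine 127 roughly halves the formation of this disulfide-trapped dimer in normally processed prion protein, consistent with hindering self-association around that region.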